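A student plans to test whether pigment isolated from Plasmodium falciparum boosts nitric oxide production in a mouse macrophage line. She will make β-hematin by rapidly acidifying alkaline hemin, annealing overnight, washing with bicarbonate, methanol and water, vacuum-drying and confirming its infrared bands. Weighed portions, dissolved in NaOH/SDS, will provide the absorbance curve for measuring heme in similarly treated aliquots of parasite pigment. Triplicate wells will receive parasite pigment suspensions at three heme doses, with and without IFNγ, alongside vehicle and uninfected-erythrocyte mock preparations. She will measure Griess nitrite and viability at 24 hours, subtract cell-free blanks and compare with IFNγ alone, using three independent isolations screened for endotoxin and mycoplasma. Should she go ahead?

We can start with what the synthetic material has to do. Rapid acidification may give smaller, less ordered crystals than the parasite makes, which would matter if macrophages received them. Here they are only dissolved to make a standard, and NaOH/SDS converts both materials to the same soluble heme. A milligram contains roughly 1.6 micromoles of heme, against 200 micromoles of hydroxide in, say, ten milliliters of 20 mM base, so the alkali will not run out. Unconverted hemin weighs about 652 per heme against 616 for β-hematin, so even substantial carryover shifts the calibration by only a few percent.

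Next we can check whether there will be enough nitrite. Roughly 100,000 activated macrophages in 200 microliters might make one to several nanomoles in a day, giving about 5 to 40 micromolar against a detection limit near one or two. Arginine, at roughly 400 to 1,100 micromolar in common media, is ample. IFNγ alone usually leaves room for a second signal to raise output, so a ceiling is unlikely.

Could the pigment distort that signal? A dose of around 100 micromolar heme looks sufficient to scavenge the nitric oxide, but most of it is buried in crystals, and exposed ferric heme is a much poorer scavenger than oxyhemoglobin. Pigment also absorbs near 540 nanometers, but it largely settles or is engulfed, and the cell-free blanks address background color. Uptake and enzyme induction take hours, leaving much of the day for nitrite to accumulate.

Finally, the mock preparation addresses erythrocyte residues, the screens address endotoxin and mycoplasma, and viability would reveal toxicity. Bound parasite lipid or DNA could contribute, but her question concerns isolated pigment, which includes those passengers.

I am fairly confident that none of these risks would undermine the comparison, and she should go ahead as planned.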